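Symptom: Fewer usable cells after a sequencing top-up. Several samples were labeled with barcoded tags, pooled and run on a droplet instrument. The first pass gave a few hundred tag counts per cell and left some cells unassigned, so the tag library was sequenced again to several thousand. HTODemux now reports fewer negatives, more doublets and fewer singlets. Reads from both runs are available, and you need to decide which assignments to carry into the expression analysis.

The usual response is to trust the deeper run, since the caller refits its thresholds. But past an optimal depth, HTODemux and GMM-Demux can increasingly mislabel singlets as doublets. The true doublet rate was fixed at capture, so the extra calls probably discard good cells.

1. Pause further sequencing. About 100 tag counts per cell usually suffices, although very sparse or noisy libraries may need more.

2. Call the cells again with CellBouncer's demux_tags or deMULTIplex2, which hold up better across depths.

3. Estimate the total doublet rate D from recovery: about 0.8% per 1,000 cells on standard 10x chips, or 0.4% on high-throughput chips. Tags reveal only doublets between samples, so expect D × (1 − Σp²), where p is each sample's share. Eight equal samples totaling 10,000 cells give 7%.

4. Downsample tag reads to several levels between 0.1% and 50%, three times each. Run both callers on the same barcodes at every level and at full depth. A doublet fraction climbing past expectation indicates overcalling. Repeat this after any resequencing.

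5. If donors differ genetically, score precision and recall against the consensus of several genotype demultiplexers. Look especially for new doublets containing only one genotype.

6. After switching, check for too few doublets and excess unassigned cells. Default hashedDrops can leave good cells unassigned. Lowering confident.min to 0.5 recovers them but, like hashSolo, can pass many true doublets as singlets, sometimes over half.

7. If you must keep HTODemux, thin the counts or tighten its threshold, then validate again.

Evidence for the depth effect is narrow and comes from lipid tags, so antibody tags may differ. Use step 4 to find your own optimum and the size of any loss. Skip the doublet check for guide capture in which cells legitimately carry several guides.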